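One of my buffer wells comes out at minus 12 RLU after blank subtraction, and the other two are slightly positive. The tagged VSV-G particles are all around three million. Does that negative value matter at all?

No, it doesn't matter. Buffer wells scatter around zero after blank subtraction, so some will come out slightly negative, and if the blank is the mean of those three wells, at least one has to. Twelve RLU is negligible against three million.

Keep the value as minus 12, since deleting it or setting it to zero would bias the background upwards. If you want a log plot or a signal-to-background ratio, use the raw readings. There's no need to rerun anything.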